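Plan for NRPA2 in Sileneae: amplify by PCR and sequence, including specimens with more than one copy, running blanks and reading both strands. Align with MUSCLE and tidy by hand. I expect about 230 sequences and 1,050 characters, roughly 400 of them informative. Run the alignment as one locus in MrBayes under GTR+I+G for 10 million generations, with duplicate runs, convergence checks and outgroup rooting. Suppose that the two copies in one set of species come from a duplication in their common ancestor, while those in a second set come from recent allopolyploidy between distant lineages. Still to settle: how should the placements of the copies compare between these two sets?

I start from when each pair of copies diverged. Duplicates split within the ancestor of the species carrying them, whereas copies united by allopolyploidy split when the two parental lineages did, long before the hybrid formed.

My one concern is recombination, in the plant or through template switching during PCR. A mosaic forced onto one tree could fall between its parents or weaken their support, and reading both strands would not expose it. To erase the contrast, though, mosaics would have to replace most intact copies across several species. Occasional chimeras are much likelier, and with roughly 400 informative characters, those between distant parents should show an obvious switch in affinity along the sequence. I would screen for that, but I expect only isolated misplacements.

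So I expect the duplication set to form two sister clades, one per copy, each containing the same species and roughly repeating their relationships, barring losses or missed copies. Together they should sit where that group belongs in Sileneae. In the allopolyploid set, each species' two copies should fall far apart, each beside or within a different parental lineage, and on short branches from the parental sequences if close relatives were sampled. The planned analysis should distinguish these patterns.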